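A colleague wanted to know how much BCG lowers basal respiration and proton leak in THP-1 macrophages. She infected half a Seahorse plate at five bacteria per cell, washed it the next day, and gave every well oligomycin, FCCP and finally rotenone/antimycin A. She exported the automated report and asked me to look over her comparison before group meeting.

The report may exaggerate the suppression. It subtracts each well's final oxygen consumption rate (OCR) from earlier readings, assuming a constant non-mitochondrial background. In heavily infected macrophages, FCCP followed by rotenone/antimycin A can raise that background, probably through an oxidative burst. If the final OCR exceeds baseline, basal respiration and leak both come out negative. Even positive values may be too low.

She should inspect the raw traces, then repeat the plate with matched wells that never receive FCCP. Infected and uninfected cells each need about six standard wells and six given oligomycin, vehicle and rotenone/antimycin A on the same schedule.

For each condition, she should average the normalized minimum OCR after rotenone/antimycin A across the vehicle wells. Subtracting this from the last baseline reading gives basal respiration, and subtracting it from the oligomycin minimum gives leak, which should fall between zero and basal respiration.

If both sets of wells finish at the same rate, her original calculation was adequate. Deleting negative wells or setting them to zero would only hide the error.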